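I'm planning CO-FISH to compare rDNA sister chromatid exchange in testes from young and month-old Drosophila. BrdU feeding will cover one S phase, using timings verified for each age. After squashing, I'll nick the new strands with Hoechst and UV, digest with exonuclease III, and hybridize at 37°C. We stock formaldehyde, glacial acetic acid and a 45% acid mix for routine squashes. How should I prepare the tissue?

Most people would worry about a second round of labelling, but your verified timings cover that. I'd look at the reactive bath that the DNA sits in before its selective digestion. Preparative chemistry can reach groups it wasn't aimed at, and the altered molecules then get credited to the intended treatment. Restoring copper and zinc to the enzyme SOD1, for example, can also oxidize its cysteines, which may explain some of the resistance to aggregation attributed to bound metal.

You would be crediting every exposed strand to BrdU. But strong acid probably creates additional breaks, letting exonuclease attack the old strand too. The resulting signal on the wrong sister could fake exchanges or obscure real ones at either age.

Leave the 45% mix on the shelf, because even brief exposure can give signal without BrdU. Combine 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water, giving 13% acid/4% formaldehyde, and fix for 4–5 minutes. Include unlabelled males of both ages throughout, and score only if their slides are essentially dark.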